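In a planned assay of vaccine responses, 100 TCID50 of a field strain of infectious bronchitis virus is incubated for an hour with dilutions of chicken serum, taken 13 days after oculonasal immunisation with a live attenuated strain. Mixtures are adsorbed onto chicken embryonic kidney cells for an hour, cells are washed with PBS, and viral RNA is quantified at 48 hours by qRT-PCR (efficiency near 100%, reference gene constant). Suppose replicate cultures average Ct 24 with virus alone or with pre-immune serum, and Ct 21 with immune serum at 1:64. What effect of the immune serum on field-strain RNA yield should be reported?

At near 100% efficiency, each PCR cycle doubles the product, so with a constant reference gene, a Ct three cycles lower means 2³ times as much viral RNA. Could leftover vaccine virus in the serum supply the extra? It would have to contribute seven times the yield of a 48-hour field-strain infection. Attenuated vaccine given oculonasally replicates mainly in the airways, with little if any in blood by day 13, and the serum is then diluted 64-fold and washed off, so this is not a realistic source.

Report that immune serum at 1:64 increased field-strain RNA yield about eightfold over virus alone or pre-immune serum, enhancing infection in these cultures.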